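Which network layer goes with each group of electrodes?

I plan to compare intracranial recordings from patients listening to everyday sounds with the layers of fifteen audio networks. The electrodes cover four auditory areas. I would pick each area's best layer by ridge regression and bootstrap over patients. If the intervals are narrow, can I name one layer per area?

Best answer: Not from that alone, because the bootstrap measures only sampling noise. In time-averaged auditory fMRI, group-level layer choices replicate closely under regression or representational similarity analysis (RSA), yet agree only weakly between them. The size of that gap isn't established for intracranial recordings, so check yours.

Assign relative depths with both metrics. Across network-area pairs, correlate group-averaged depths between patient halves for each metric, then between metrics. Agreement well below both reliabilities means the method affects your answer. Publish what both support, even if it is just a coarse ordering of areas.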